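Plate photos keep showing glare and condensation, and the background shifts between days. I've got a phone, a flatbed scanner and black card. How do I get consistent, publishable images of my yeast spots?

Use the scanner, since it fixes both lighting and distance.

1. Pour equal volumes, about 25 ml per 90 mm plate, so the agar background matches.
2. Let plates reach room temperature and remove their lids to avoid condensation.
3. Place them open side down on clean glass, in a taped position, under a box lined with black card. Wipe with ethanol between plates.
4. Scan at 600 dpi to TIFF, with automatic exposure and colour correction off, at the same incubation time.
5. Keep compared strains on one plate, save the originals and apply any adjustments equally to whole images.

If the scanner can't focus on the agar, mount your phone above the open plate on black card, light it diffusely from both sides, and lock focus, exposure and white balance.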